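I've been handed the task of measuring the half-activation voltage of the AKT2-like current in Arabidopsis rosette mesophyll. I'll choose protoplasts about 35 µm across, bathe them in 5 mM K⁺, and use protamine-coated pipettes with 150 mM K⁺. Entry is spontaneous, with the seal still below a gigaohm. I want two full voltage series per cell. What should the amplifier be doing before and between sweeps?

I'm asking one baseline to do two jobs: provide a convenient reference, and keep a delicate preparation alive. There's no guarantee that one setting does both. When they conflict, choosing for tidy measurement tends to leave very little to measure.

For tidiness I'd sit at −60 to −80 mV, where the driving force on K⁺ is small, and hope the seal improves. But with leaf protoplasts that go whole-cell before sealing, that often brings a steadily deepening inward current and finally a lost cell. My first series could be distorted by drift and my second never recorded. Theory wouldn't have told me this. It's practical experience from one laboratory, and the cause hasn't been identified.

I'll therefore approach with the command already at 0 mV, and leave it there until the current has diminished and stopped changing. Ten minutes is usually enough. Even a leaky seal looks quiet at zero, so I'll use small steps to check input resistance and access. Each series will run from +120 to −160 mV in one-second pulses, as short negative excursions are tolerated. The price is that much of the conductance stays open at the hold, so I must forgo ordinary leak subtraction and rely on the positive steps to close it. After every sweep, the cell gets 20–30 seconds back at 0 mV.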